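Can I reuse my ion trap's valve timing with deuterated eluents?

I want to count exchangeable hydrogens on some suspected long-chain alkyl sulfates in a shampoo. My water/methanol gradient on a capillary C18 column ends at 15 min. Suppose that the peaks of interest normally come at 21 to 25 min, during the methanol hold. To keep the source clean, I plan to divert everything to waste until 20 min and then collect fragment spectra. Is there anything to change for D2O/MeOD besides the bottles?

Check the timing first, because your valve could send the analytes to waste. Alkyl sulfates are among the long-tailed anionic surfactants that can leave the hold as much as 10 min or so ahead of schedule in D2O/MeOD, crowding into taller, sharper peaks near the end of the ramp. That behavior is established for Kinetex C18 EVO with 0.1% formic acid. It may or may not carry over to your capillary column, so let standards tell you.

Run dodecylbenzenesulfonate and a late-eluting neutral compound in each eluent, with the flow going to the source, full scan throughout and a generous hold. Extract their predicted masses over the entire run.

If the surfactant comes early, my first try would be to switch the valve and start acquiring at 13 min, continuing past 25 min. Look at 15 to 18 min first. Alkyl sulfates keep their ordinary negative-ion m/z, since ionization removes their one deuterium, so follow the homologous series by mass. Then set the valve to open comfortably before the earliest member you find.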